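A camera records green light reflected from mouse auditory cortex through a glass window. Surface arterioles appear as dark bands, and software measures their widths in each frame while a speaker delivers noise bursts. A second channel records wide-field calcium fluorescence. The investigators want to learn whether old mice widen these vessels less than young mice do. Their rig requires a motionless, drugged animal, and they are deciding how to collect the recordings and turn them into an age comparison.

An evoked change in width requires both active neurons and smooth muscle able to respond, whereas the calcium channel reports only the first.

As a rough model, write measured dilation as g × R + noise, where R is the drug-free response and g is the drug's effect on it. If both ages share g, their expected difference is g × (R in young mice − R in old mice). As g approaches zero, any age effect sinks into the noise, whatever instrument measures it.

Chlorprothixene, a customary imaging sedative, can push g close to zero while wide-field calcium looks normal. Longer sounds do not restore dilation. About 1% isoflurane delays the response but keeps g near or above one. Beyond roughly 1.5%, blunting is reported, probably because the vessels are already wide. The procedure follows from this.

1. Induce briefly and maintain both ages at about 1% isoflurane. Leave out chlorprothixene entirely, because its effect may persist in combination.
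2. Let resting width stabilise, since it is the denominator of the result.
3. Find the responsive area and separate arteries from veins, for example with dual-wavelength intrinsic imaging. Match artery sizes, because isoflurane delays those over 50 µm most.
4. Start with 2 seconds of 80 dB white noise. Choose the peak window and trial spacing from anaesthetised pilots, since awake timings may miss the late peak.
5. Average trials and compute 100 × (peak width − baseline width) / baseline width. Report baseline, onset time and peak time too.

These drug effects rest on limited evidence, and results differ among labs. Pilot both ages, and confirm that young controls dilate clearly beyond silent-trial fluctuations. Weak responses in enlarged vessels suggest too much isoflurane. Even 1% alters neuronal activity and coupling, so questions about normal coupling need awake mice.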